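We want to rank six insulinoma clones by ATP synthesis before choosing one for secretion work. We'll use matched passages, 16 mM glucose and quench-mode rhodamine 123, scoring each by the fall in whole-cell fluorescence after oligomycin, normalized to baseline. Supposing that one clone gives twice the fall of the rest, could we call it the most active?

Your score is several steps removed from what you want, and the inhibitor could affect a step along the way. An altered reporting step looks just like altered biology. In enzyme kinetics, a mutant can seem slow to close when the delay really lies in the chemistry used to capture its closed form.

Here, the vulnerable step is the conversion of dye distribution into light. Mitochondria outshine the cytosol at least tenfold, and the method treats their contribution as fixed. A clone whose mitochondria simply lose more brightness would win your ranking, whatever its ATP output.

Oligomycin can dim mitochondria in glucose-stimulated insulinoma cells enough to explain essentially the entire apparent hyperpolarization, and normalization won't remove it. You therefore couldn't call that clone the most active. Record at 60×, follow mitochondria in high-pass filtered images, and read potential from unfiltered nuclear regions that they never enter during the run. Confirm that 1 µM FCCP raises the nuclear signal. A flat nucleus after oligomycin gives no evidence of hyperpolarization, though ATP synthesis may still be active. Even nuclear responses depend on mitochondrial content and starting potential, so confirm differences in potential between clones with calibrated, nonquenching TMRM.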